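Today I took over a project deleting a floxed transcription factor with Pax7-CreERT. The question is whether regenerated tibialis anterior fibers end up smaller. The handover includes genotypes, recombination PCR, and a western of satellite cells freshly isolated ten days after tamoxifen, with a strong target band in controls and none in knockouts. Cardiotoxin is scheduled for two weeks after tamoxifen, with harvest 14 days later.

A protein can outlast its gene in quiescent satellite cells, apparently by three months or more in the case of CaMKII. Such a target calls for a preparatory injury, full regeneration, and confirmed protein loss before a second, measured injury.

My target, though, is already absent at day ten. Those cells were freshly isolated, so division in culture cannot explain the empty lane. Repair will begin without the protein, and an extra injury would only complicate interpretation. I will keep the single injury and compare whole-section fiber areas with identically treated controls at day 14.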